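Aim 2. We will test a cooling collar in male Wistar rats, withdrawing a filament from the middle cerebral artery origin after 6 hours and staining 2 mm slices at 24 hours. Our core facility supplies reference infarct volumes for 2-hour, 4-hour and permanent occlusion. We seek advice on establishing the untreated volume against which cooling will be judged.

Review. None of the references combines a long insult with its reversal. Reversal is an event in its own right, and can harm a system that has deteriorated while waiting, so leaving the insult in place need not be the worst case. Here, returning blood might add injury that the references lack, and cooling could remove that injury yet appear useless.

Permanent occlusion is not a ceiling. In spontaneously hypertensive rats, release at 6 hours can give about 1.5 times the permanent volume, although release at 2 or 4 hours matches it. Laboratories disagree, and for Wistar filaments this is only a suspicion. The applicants should check it with concurrent permanent and uncooled 6-hour groups, confirm reflow, and measure everyone 24 hours after onset. Cooling should be judged against the uncooled 6-hour group.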